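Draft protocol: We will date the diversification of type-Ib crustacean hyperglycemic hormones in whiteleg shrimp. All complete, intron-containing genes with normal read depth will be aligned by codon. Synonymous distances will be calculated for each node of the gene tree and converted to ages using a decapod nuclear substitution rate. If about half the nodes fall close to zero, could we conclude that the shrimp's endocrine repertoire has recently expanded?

Comments: The protocol dates copying events without establishing what was copied. Genes aboard a recently spread element all look young together, because they share its history. Whiteleg shrimp contains a large integrated nimavirus with a type-Ib gene, so your shallow nodes may reflect relationships among viral insertions. You would then infer too many host duplications, and date them with a clock that need not apply.

A multicopy virus can make one gene look like a young family while passing all your filters. The conclusion has to wait for these additions:

1. Align the flanks of the near-identical genes with each other and with known endogenous viruses, allowing for a shared unit hundreds of kilobases long.
2. Map the unit's consensus to the assembly, and divide nonoverlapping matched length by consensus length to estimate its copy number.
3. Compare that number with the size of the young clade, and verify which genes fall inside the unit.
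4. Report viral and unresolved copies separately, and date only duplications among host genes.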